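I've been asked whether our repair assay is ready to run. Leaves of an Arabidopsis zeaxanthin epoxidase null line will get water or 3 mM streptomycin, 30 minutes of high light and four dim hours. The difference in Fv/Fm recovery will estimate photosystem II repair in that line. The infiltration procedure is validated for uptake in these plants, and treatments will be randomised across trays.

Poor uptake is the obvious worry, but the validation covers it.

I'm subtracting with a single blocker, though, which charges any second action to the named target. JNJ303 can overstate a potassium current's role in zebrafish hearts that way, probably by hitting something else. In ordinary leaves, streptomycin slows zeaxanthin epoxidation, apparently indirectly, even with matching Fv/Fm and a nuclear-encoded enzyme.

That requires a working epoxidase to slow. This line has none, so neither group can clear zeaxanthin by that route, and the drug can't open a gap through it. I'll approve the plan as written: infiltrate for an hour, expose, read Fv/Fm after five dark minutes at each time point, and compare recovery.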